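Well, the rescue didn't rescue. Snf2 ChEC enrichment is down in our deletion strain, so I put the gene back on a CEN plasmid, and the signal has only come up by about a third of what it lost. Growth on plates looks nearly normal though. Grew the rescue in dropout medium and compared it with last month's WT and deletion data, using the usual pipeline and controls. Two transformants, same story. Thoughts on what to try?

My best bet is the comparison itself. The rescue differs from your reference data in batch and, assuming those were YPD cultures, in medium. Snf2 targets include many nutrient-responsive genes, so wild type in dropout might give just the signal you're seeing. Nearly normal growth suggests the plasmid works, and two matching transformants make a bad clone unlikely.

I'd run wild type with empty vector, deletion with empty vector, and deletion with the rescue plasmid side by side. Grow three cultures of each in the same batch of dropout, harvest at an OD600 of about 0.5 to 0.7, and use identical digestion times with your free MNase controls in that medium too. Score recovery against the new wild type and deletion, using the sites you've already defined. Meanwhile, look at Snf2 sites that the deletion didn't affect in your existing data. If those also shifted in the rescue, or amino acid biosynthesis promoters stand out, medium or batch is probably contributing.

If the rescue is still partial, suspect expression next. A short promoter, missing terminator or tag can leave enough function for growth without restoring full occupancy. Sequence the plasmid and compare expression with wild type by RT-qPCR or western. If it's off, reclone untagged with the whole upstream intergenic region and about 300 bp downstream. Also plate the harvested culture on YPD and replica plate to dropout, since even selected cultures contain cells that have lost a CEN plasmid. Around 80 to 90% retention wouldn't explain your gap.

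The fallback for either problem is to restore the gene at its own locus, which also lets you use YPD. If that fails too, the deletion strain probably carries a second change, so check Snf2-MNase levels and remake the deletion in the tagged parent.

If your pipeline divides by free MNase, compare that control's tracks and protein levels across strains before rebuilding anything, since a stronger control looks like lost binding. If they differ, divide each gene's upstream signal by its transcription end site signal in the same library and score free MNase separately. This only works if those ends lack Snf2 and their accessibility isn't selectively altered, so check both.

Freeze a pellet from each ChEC culture, so any expression checks come from the very cells you profiled.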